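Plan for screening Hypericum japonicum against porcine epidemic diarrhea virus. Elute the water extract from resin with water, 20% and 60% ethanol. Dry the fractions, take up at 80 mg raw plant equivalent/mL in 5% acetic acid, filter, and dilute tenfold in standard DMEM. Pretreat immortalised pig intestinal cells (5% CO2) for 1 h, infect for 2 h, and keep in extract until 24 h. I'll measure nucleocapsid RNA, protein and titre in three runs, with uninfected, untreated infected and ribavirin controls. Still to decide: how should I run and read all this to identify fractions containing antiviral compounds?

If I picture a cell receiving this medium, the first thing it meets is the solvent. Five percent acetic acid is about 0.85 M, so a tenfold dilution leaves about 85 mM. Standard DMEM has only 44 mM bicarbonate. A few millimolar acid would be absorbed, but this much consumes all the bicarbonate and leaves roughly equal amounts of acetate and acetic acid. I estimate a pH near 4.7 to 5, which the incubator cannot correct.

Within minutes, undissociated acetic acid crosses the membrane and acidifies the cytoplasm. Translation and energy metabolism falter, so the cell is already injured when virus arrives an hour later. The virions may suffer too. By 24 h, I expect a largely dead or detached monolayer. Nucleocapsid RNA, protein and titre will fall together because all three need a living host. None of the planned controls contains the acid, so they would behave normally and make every fraction look potent.

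Could I simply neutralise it? That would leave about 85 mM sodium acetate and a markedly hypertonic medium, which could still suppress replication. An acid-only control would expose the problem, but could not reveal antiviral activity in dead cells.

As written, then, I expect apparent inhibition by all three fractions, with no way to attribute it to plant compounds. I would redissolve the dried fractions in water or medium, using DMSO where necessary at a matched final concentration of about 0.1 to 0.5%. I would confirm a pH of about 7.2 to 7.6 after CO2 equilibration, then run dilution series alongside infected vehicle controls and uninfected viability wells given the same exposure. I would call a fraction active only if it lowers titre, RNA and protein dose-dependently relative to vehicle while viability stays around 90% or better, and rank the hits by the ratio of cytotoxic to antiviral concentration.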